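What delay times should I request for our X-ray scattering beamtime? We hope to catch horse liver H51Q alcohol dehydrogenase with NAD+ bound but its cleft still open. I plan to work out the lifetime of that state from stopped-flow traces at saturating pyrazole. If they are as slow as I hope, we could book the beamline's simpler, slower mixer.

Pyrazole would make that window look far too long. In H51Q, a pyrazole-specific step holds the limiting rate about 30-fold below trifluoroethanol's, and saturation does not remove it.

Vary NAD+ against both traps, following 2–20 mM pyrazole at 293 nm and 4–30 mM trifluoroethanol by protein fluorescence. Fit both step orders globally, rejecting models whose constants before trapping differ greatly between ligands. Take the model-dependent closure constant from the trifluoroethanol fit, request delays bracketing its reciprocal, and book a mixer fast enough to reach them.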